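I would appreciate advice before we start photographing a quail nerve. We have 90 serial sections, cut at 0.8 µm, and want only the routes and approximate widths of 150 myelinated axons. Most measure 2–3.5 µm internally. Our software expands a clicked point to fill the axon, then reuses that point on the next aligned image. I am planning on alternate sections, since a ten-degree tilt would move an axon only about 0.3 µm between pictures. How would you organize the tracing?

Trace all 90 sections, even though you need only routes and widths. Your tilt estimate assumes straight tubes, whereas axons under about 4 µm lose their seeds through slight wandering, shape changes and misalignment. With alternate sections, failures per step can more than double, giving roughly a third more corrections overall.

That size is not well established across nerves or programs. To check yours, follow the same representative axons through a short stretch using every section, every second and every third. Compare total stops, and skip only if those totals justify it.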